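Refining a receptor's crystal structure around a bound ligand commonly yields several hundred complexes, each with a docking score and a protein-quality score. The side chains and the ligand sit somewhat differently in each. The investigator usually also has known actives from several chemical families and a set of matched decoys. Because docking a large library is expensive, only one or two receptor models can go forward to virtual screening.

Benchmark a model from every distinct binding pattern, including those whose ligand has flipped or lost a canonical contact. Screening uses the empty pocket, so agreement with the crystal pose is an unreliable guide. An odd pose can shape a pocket that suits other actives, while a near-native model can screen worse than the crystal.

To find the patterns, keep about 25 complexes by the equally weighted sum of normalized docking and protein-quality scores. Encode their contacts as per-residue interaction fingerprints. Cluster hierarchically by Jaccard distance, 1 − (shared interactions / interactions in either), starting at a cutoff of 0.6. Take each cluster's best scorer, including singletons.

Dock actives and decoys into these models and the crystal, keeping the best of three runs. Compare early recovery overall and by family, since refinement favors its own ligand's chemotype. Confirm on held-out actives, and keep the crystal if it wins.

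Support is limited to a few class A GPCRs. Unusual poses deserve testing, but they are not necessarily better or physically correct, and fingerprints cannot identify a winner without known actives.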